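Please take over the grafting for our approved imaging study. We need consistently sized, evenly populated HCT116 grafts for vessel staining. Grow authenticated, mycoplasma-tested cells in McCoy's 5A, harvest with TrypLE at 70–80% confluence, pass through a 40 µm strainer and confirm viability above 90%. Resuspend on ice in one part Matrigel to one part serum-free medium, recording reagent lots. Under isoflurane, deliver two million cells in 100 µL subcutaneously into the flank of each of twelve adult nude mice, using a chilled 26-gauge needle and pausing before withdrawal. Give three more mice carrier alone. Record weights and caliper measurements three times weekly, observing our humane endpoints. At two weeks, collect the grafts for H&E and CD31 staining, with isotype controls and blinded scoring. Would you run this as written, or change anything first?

Consistent grafts depend first on each mouse receiving the same suspension, so I compared settling time with handling time. Your dose works out to twenty million cells per milliliter, which is only roughly 3 to 4% cells by volume. In cold, viscous, half-strength Matrigel, single cells should sink at roughly a few millimeters per hour. Twelve injections should take about an hour, so ordinary mixing when loading syringes will keep the dose even, and HCT116 should tolerate that interval on ice.

Clogging and leakage also seem unlikely. A 26-gauge bore is roughly 250 µm across, compared with about 15 µm for a strained cell. The diluted Matrigel should contain roughly 4 to 6 mg/mL protein, enough to set within minutes at body temperature. The chilled needle prevents early gelling, and the pause limits backflow.

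Oxygen supply is the more serious concern. A 100 µL deposit is a few millimeters thick, while diffusion at this density probably supplies only the outer half millimeter or so. Some central hypoxia and cell loss are therefore possible before vessels arrive. However, the deposit flattens under the skin, vessels generally begin entering within the first week, and these cells divide quickly enough to fill supplied regions. Some necrosis is normal for this model and will be visible on H&E. Lowering the dose would risk sparse, gel-rich grafts at collection.

The timing also fits. With a short lag and a rough doubling time of three to five days, I would expect grafts of around one to a few hundred cubic millimeters at two weeks. That should provide enough vascularized tissue for CD31 staining while staying below usual size limits. The carrier plugs may shrink, but they only need to show background vessel ingrowth.

I would run this as written. I am fairly confident that the remaining risks, mainly ordinary size variation and some central necrosis, will not prevent useful vessel staining.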